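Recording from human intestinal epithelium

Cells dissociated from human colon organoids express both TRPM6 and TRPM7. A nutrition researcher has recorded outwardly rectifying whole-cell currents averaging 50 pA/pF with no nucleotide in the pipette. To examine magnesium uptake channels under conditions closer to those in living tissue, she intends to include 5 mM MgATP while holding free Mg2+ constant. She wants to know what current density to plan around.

A sensible first estimate is 15 pA/pF. The presence of TRPM6 does not justify planning on the full 50, because the reported insensitivity to MgATP concerns overexpressed heteromers. Endogenous TRPM6 gives only about twofold protection, with an IC50 near 3.2 mM in mouse trophoblast stem cells against 1.5 mM in its absence. Constant free Mg2+ does not remove this inhibition.

Multiply the nucleotide-free density by 1 / (1 + ([MgATP]/IC50)^1.8), starting with an IC50 of 3.2 mM. At 5 mM the factor is about 0.3, and it could approach 0.1 if TRPM6 is scarce. Lowering MgATP to 2 mM, the bottom of the cytosolic range, would give about 35 pA/pF.

These constants are borrowed from a single mouse cell type and need checking in human colon. Alternate cells between the nucleotide-free and intended solutions, and compare plateaus at +80 mV after about 400 seconds. If the ratio disagrees, test several concentrations and fit a new curve. Base cell numbers on the mean and scatter in the solution finally chosen.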